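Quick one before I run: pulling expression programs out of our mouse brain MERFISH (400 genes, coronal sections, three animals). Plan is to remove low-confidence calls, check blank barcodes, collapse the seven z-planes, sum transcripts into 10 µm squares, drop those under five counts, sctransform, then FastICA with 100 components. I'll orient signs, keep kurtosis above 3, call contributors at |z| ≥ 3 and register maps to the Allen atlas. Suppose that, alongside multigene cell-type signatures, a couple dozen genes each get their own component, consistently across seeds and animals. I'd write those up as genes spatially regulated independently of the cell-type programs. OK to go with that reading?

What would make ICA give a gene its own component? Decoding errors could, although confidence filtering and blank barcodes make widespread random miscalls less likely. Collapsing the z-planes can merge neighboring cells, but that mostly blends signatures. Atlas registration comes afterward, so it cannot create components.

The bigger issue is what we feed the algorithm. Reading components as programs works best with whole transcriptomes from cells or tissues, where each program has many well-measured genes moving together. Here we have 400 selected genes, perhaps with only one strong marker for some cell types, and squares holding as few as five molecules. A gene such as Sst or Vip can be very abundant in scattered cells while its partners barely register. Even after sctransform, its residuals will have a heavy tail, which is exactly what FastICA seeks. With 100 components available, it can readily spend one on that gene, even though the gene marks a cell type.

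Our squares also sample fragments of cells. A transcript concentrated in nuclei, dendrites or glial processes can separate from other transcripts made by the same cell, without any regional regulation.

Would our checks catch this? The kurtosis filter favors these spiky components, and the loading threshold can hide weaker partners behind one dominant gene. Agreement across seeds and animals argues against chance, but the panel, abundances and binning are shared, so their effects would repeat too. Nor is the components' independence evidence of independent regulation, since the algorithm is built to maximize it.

Can we give those weaker partners a chance to register? The panel is fixed, but the square size is our choice. Ten microns feels natural because it is about the size of a cell, yet ICA has no need for one cell per observation, since its purpose is to separate mixtures. What it needs is enough molecules for a program's genes to vary together. A 40 µm square has sixteen times the area, so it gathers whole cells and raises many partners from mostly zero to usable counts. If sparse fragments are splitting programs apart, the lone genes should join multigene signatures at that size. The cost is spatial detail, so we want bins only as large as the problem requires.

I would reject the independent-regulation reading for now and change the binning. We should run widths of 10, 20, 30, 40 and 60 µm, count the components with one contributor or at most three, and follow where each lone gene goes. We then choose a width comfortably above the point where those components multiply, with 40 µm as the starting guess, checking that scattered types such as microglia still show several coherent markers. A gene that joins its partners there gives us no case for independent regulation.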